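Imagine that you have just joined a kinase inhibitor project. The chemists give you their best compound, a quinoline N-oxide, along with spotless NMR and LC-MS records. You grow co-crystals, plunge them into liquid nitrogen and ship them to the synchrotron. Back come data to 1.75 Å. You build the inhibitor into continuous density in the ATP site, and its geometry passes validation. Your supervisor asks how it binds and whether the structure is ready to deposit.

Before answering, ask who decided where that oxygen goes. You did, through the restraints, and your spectra describe only the bottle. In the crystal, the oxygen can migrate from nitrogen to carbon, most plausibly making a 2-quinolone. We have little evidence on how often, and X-rays are the inferred cause.

So let the map place it. Strip out the ligand and site waters, run a simulated-annealing omit map, and orient the ring by shape and substituents, excluding a flip. Which atom carries the oxygen?

Now examine your N-oxide difference map. A negative oxygen peak might mean loss, but keep looking. A positive peak 1.2–1.4 Å from the carbon next door points to migration. Refine both candidates identically, each with its own restraints. Compare local peaks, hydrogen bonds and oxygen B-factors against the ring, because R-free barely notices one atom.

Deposit what you see, correctly defined, and report what you added. If the map cannot decide, keep the N-oxide and admit the uncertainty. And never explain the original inhibitor's potency through a migrated oxygen's contacts.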